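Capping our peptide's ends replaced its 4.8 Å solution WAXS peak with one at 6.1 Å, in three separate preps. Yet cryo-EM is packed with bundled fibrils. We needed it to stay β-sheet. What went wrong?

Possibly nothing went wrong, and my bet is that it is still β-sheet, packed differently. Capping removes terminal charges, which encourages bundling and repacking. Reflections depend on the whole lattice, so obliquely packed strands can stay 4.8 Å apart without giving that peak. The 6.1 Å peak may be the sheet stacking distance, even though it is below the usual 8 to 12 Å. That assignment is tentative without diffraction from aligned fibrils, and the peak cannot identify a fold by itself.

The quickest independent check is FTIR in D₂O, matching the WAXS sample's concentration, pH and age. Exchange out TFA first, since it absorbs near 1673 cm⁻¹. With your fibrils, a strong, narrow band near 1620 cm⁻¹ supports β-sheet. Consider another fold if it is absent. Also check power spectra from your existing cryo-EM images for a 4.8 Å layer line, if the pixel size is below about 2 Å, though a missing one is inconclusive.

I would also rule out these causes:

1. The bundles settle or clump outside the beam, which would happen in every prep. Scan along the capillary, then measure a wet pellet against its supernatant.
2. Loading aligns the bundles, so the 4.8 Å arc misses the detector or integration sector. Inspect the 2D image and remeasure in another orientation.
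3. Background subtraction distorts a weak signal. Compare raw curves with buffer in the same cell, especially around 6.1 Å.

If you need less bundling, lower the salt or move the pH to increase net charge. If the fold has changed, try capping each end separately.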